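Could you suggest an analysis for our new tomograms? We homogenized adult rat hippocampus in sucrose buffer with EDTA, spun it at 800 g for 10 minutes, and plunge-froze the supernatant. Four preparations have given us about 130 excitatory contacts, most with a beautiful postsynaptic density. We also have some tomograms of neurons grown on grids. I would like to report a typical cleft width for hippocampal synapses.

Sort the contacts before measuring them. Your supernatant should contain synaptosomes, which retain an open patch of postsynaptic membrane, and synaptoneurosomes, which retain a sealed compartment. Open contacts can have clefts about 30% wider than intact synapses, roughly 40 versus 31 nm, however good the density looks. Sealed ones stay near 32 nm, so an overall average could run high.

1. Follow each postsynaptic membrane through the volume and label it sealed, open or uncertain.
2. Measure with consistent landmarks and report each class separately. Using bilayer centers adds 4–5 nm to the gap between facing surfaces.
3. Calculate open minus sealed within each preparation, where age, buffer and imaging are shared, and see whether the difference repeats.
4. Compare the sealed class with your cultured synapses. If they agree, use it for your native estimate. If both isolated classes differ from the cultures, examine buffers, tissue source and measurement settings.

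These expectations rest on limited evidence, and widening may depend on the isolation protocol, so let your own comparisons decide.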